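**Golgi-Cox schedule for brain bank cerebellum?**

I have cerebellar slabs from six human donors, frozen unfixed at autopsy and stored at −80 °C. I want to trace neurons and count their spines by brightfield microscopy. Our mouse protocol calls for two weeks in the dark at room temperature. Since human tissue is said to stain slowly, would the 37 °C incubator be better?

**Best answer**

Go colder, and impregnate in an ice-water bath for about 30 days. Thawed, unfixed brain digests itself when warm, probably before the stain gets in. Room temperature could leave you only about a quarter as many visible neurons, and 37 °C can cost nearly all the spines.

Chill a solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate, handling it as highly toxic. Thaw the slabs just enough to trim them to 3 mm and immerse them promptly. Keep the sealed jar dark and the ice topped up. A 4 °C refrigerator is second best. Change to fresh, chilled solution on days 1, 8, 15, 22 and 28. On day 30, move the slabs to 30% sucrose for three days, then cryosection at 100 µm.

Don't stop at two weeks, because spines and branches keep filling after soma counts level off. Expect somewhat shorter visible dendrites. The evidence rests on few replicates, so check a spare piece against a warmer one from the same donor, region and depth.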